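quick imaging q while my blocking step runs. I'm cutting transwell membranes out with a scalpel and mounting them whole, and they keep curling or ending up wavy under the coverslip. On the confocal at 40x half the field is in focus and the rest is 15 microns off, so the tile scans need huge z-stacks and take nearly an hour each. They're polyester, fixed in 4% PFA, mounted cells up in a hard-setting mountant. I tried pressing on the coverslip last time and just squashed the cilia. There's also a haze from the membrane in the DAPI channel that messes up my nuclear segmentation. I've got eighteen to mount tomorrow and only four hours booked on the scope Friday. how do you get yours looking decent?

Try a non-setting glycerol mountant, since hard-setting ones shrink and can buckle the membrane. Stain in the insert, then cut inside the rim with a biopsy punch, as the welded edge encourages curling. Quarter any stubborn pieces.

Lay each cells down in a small drop on a #1.5 coverslip, let it flatten, then lower the slide over thin tape spacers and seal. Check one before mounting all eighteen.

Polyester autofluoresces under 405 nm, so use a far-red nuclear stain such as DRAQ5 if that channel is free. Otherwise, keep the pinhole at one Airy unit and drop the membrane slices before segmenting.

Friday allows about 13 minutes per sample, so take four or five systematically spaced fields with individual z-ranges, and save tiling for a 20x overview.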